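To learn what a gene does in activated T cells, immunologists delete it with a mouse line called OX40-Cre. The line also deletes genes in the skin's outer layer, so a disease that begins there can be blamed on T cells.

To count dendritic cells, the sentinels of the immune system, researchers use a standard combination of surface proteins. In mouse colon, some macrophages fit that description too and swell the count. Adding two markers, CD14 and CD26, separates them.

Both tools earned their reputations in surveys that left out the cells now causing trouble.

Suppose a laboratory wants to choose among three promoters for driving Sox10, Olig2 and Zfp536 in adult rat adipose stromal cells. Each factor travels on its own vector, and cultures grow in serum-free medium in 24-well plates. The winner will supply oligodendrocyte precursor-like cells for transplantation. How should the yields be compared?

Any stain chosen will have been validated in one tissue and applied to another. Such a move exposes it to cell states nobody checked, and these get counted as the target.

Here the counterpart of the skin cells and macrophages is a stromal cell responding to Sox10 alone. It multiplies and displays the familiar oligodendrocyte marker O4 without fully converting. O4 could therefore favour a promoter that merely expresses Sox10 well. As in the colon, another marker helps, but most obvious candidates fail: untreated stromal cells already have detectable MBP, MOG, CNPase and O1.

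The useful one is myelin-associated glycoprotein (MAG), which the starting cells lack and which appears unusually early in this conversion. Include vector-only and Sox10-only wells, and fix at about four and six weeks, since the first converts take three to four. Set the threshold on vector-only wells, then rank promoters by the percentage of cells that are MAG-positive with a small body and branched processes.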